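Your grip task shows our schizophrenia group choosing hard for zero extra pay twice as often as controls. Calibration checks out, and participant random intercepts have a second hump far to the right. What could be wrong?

Most likely a subgroup is choosing hard almost regardless of pay, and lifting the group average. These inflexible responders can be commoner among patients, though not in every sample, so check that the second hump is mostly patients. Then plot each member's choices against extra pay and trial number. The cause is unsettled, so don't assume high motivation. I'd consider these:

- They misunderstood, believing that hard always pays more or is what you want. Expect flat curves from the start. Ask them to explain an equal-pay offer, and add a comprehension check and a reminder that either choice is fine.
- They are repeating a response. Look for long runs and fast choices, and see whether they follow the button or the option when sides swap. Randomise sides if you don't already.
- Hard costs them little, or is more interesting than waiting. They will understand the offers but rate hard as easy or enjoyable. Match trial durations and try a higher force.

The quickest test is to bring a few back for a debrief and ten trials in which easy pays more. Still choosing hard suggests a fixed rule or a real liking for effort, and their explanations should separate the two.

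For the existing data, compare always-hard counts between groups with Fisher's exact test. Report the group effect at each pay level with and without these participants, as they can hide a high-pay deficit in the rest. You can also fit a two-class mixture, since normal intercepts describe two humps poorly. Don't simply drop them, as that automatically lowers the mean more in the group losing more, and the pattern may reflect symptoms or cognitive impairment.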